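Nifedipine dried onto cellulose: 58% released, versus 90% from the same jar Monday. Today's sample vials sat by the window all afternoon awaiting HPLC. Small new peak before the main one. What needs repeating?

Repeat today's dissolution run with fresh samples protected from light. You probably don't need to remake the powder. Dissolved nifedipine degrades quickly in daylight, mainly to its nitroso derivative, which typically elutes just before the parent on reversed phase. That fits both the low result and the new peak, which can look small because its UV response differs.

- Before rerunning, split a fresh standard between a foil-wrapped vial and a clear one left by the window for an hour or two. The same peak growing as nifedipine falls confirms the cause.
- Remake any standards or stocks that were exposed.
- Run the same jar under Monday's conditions with covered vessels, amber or foil-wrapped vials and dim or yellow lighting. Inject promptly, with the autosampler light off.
- Assay a fresh, protected extract of the powder alongside. Normal content and no extra peak show the drug is intact.

Record the 58% as compromised by light exposure. Reinjecting those vials or adding the peak areas together won't rescue it.

If the protected extract also shows the peak, the powder has degraded, so remake it and store it in the dark. If it is clean but release stays low, check the medium, then look for recrystallisation by DSC or diffraction.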